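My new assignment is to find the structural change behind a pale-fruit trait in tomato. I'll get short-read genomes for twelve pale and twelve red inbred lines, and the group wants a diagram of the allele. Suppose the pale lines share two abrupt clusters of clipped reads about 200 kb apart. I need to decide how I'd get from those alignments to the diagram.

I should inspect long reads spanning each cluster in a homozygous pale line, alongside a red line, before joining anything. At the KIT locus in cattle, one segment missing from the reference can create trait-linked clipping at both its own position and a remote, intact one. That behaviour is untested in tomato, so my clusters would be candidates, with no presumption that they are either breakpoints or artefacts.

Their restriction to pale lines wouldn't decide it, because misplaced reads follow an allele just as faithfully as correctly placed ones. Spanning reads will decide it. At an intact site I expect them to match the reference from one flank to the other, while at a real breakpoint they will run into added or rearranged sequence.

Should they reveal an extra segment, I'll correct it with short reads, insert it where it belongs and remap all 24 lines to see whether both clusters clear. I'll book long-read sequencing for one line of each colour and draw only the junctions those reads cross.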